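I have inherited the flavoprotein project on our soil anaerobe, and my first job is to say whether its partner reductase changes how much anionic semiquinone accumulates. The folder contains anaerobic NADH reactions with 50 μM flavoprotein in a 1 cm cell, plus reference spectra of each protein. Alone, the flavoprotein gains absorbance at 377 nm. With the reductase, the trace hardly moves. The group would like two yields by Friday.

My first thought is to fit everything. That would handle the absorbance lost through NADH consumption and hydroquinone formation, but it assumes the radical looks the same when bound. If the reductase weakens its absorbance, I could have more radical under the flatter trace. Taking Δε as 6 mM⁻¹ cm⁻¹, a loss of just 0.06 hides 0.06/(6 × 1) mM, or 10 μM. That is a fifth of my protein, so booking electron paramagnetic resonance (EPR) time comes first.

1. I will make semiquinone by adding dithionite anaerobically until the 377 nm peak stops growing.

2. I will add reductase at the reaction concentrations, with no more reductant, and compare against the summed separate spectra, corrected for dilution. Stopped flow will time any change. A fast drop with no reductase reduction points to binding, provided EPR shows that the radical survived.

3. I need frozen semiquinone standards covering 5–80 μM, all run with identical, nonsaturating settings, to plot double integral against concentration. Unless conversion reaches one radical per protein, I must use an independent spin standard.

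4. The decisive samples are matched endpoints frozen with and without reductase. I will run resting protein too, in case it has its own signal. My product should be about 13–15 G wide, so anything much narrower stays out of the count.

5. I will cross-check using the charge-transfer band near 650 nm. If every protein forms that complex and each decay gives two semiquinones, radical concentration equals 2 × fractional decay × 50 μM. Any additional electron acceptor would upset this balance.

Friday's yields will come from EPR, though endpoints cannot give me formation rates. The precedent is a single protein pair, so either effect could differ here. If my controls agree, I can say binding helped mask the radical, without claiming it explains the whole flat trace. If mixed and summed spectra match across the relevant redox states, I can use the ordinary fit after all.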